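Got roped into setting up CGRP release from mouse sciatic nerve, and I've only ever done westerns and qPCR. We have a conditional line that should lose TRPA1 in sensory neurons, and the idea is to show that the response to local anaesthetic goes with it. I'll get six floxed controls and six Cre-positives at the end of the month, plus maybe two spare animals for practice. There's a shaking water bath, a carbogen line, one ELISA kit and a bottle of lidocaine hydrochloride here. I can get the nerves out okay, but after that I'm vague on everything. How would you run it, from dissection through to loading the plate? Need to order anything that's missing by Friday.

Use sequential five-minute incubations. Order synthetic interstitial fluid (SIF) ingredients, allyl isothiocyanate (AITC), capsaicin, low-binding tubes and a second mouse-compatible CGRP kit sensitive to about 5 pg/mL.

- Desheath nerves without stretching, then wash for 30 minutes in carbogenated SIF at 32°C.
- Transfer each through 150 µL tubes, shaking gently: two baselines, stimulus, recovery.
- Give one nerve 10 mM lidocaine in SIF (2.89 mg/mL hydrochloride monohydrate, readjusted to pH 7.4), and its partner 100 µM AITC to confirm TRPA1 loss. Don't go stronger: at 30 mM, control release falls and channel-independent release appears, which can hide your knockout.
- Immediately add kit buffer as directed, chill and load that day, usually 100 µL per well. Include SIF-matched standards and tissue-free lidocaine blanks.

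Compare baseline-subtracted release per mouse. At 10 mM, release needs both TRPA1 and TRPV1, so expect most of it to go if deletion is efficient. Rehearse on the spares, finishing with 1 µM capsaicin to confirm detectable release.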